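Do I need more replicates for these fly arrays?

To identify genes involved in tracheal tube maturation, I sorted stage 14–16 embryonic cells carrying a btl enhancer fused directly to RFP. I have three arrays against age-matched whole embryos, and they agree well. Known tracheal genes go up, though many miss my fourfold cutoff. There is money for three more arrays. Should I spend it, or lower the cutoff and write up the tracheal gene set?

Best answer: Spend it on checking and replacing the label. Besides trachea and midline, this enhancer is active in lateral ectoderm, endoderm and amnioserosa. Sorting pools them, so even trachealess may only double. Replicates would measure that mixture more precisely, a lower cutoff would admit more of it, and removing midline genes would leave much of it.

Examine your stock at high gain throughout stages 14–16, noting everything red. Sort small batches with progressively stricter gates, and obtain qPCR ratios against whole embryos for trachealess, markers of the other red tissues, and mesodermal twist. Persistent twist points to carryover that gating may improve. Other tissues' markers keeping pace with trachealess point to the reporter. In that case, validate a different enhancer or two labels that intersect only in trachea. This check matters because arrays compress ratios and trachealess is expressed elsewhere too, so weak enrichment alone cannot establish purity.

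Present your current data as a reporter-positive profile. Expect roughly half the detected genes with known patterns to belong outside trachea and midline, and stain before assigning any.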